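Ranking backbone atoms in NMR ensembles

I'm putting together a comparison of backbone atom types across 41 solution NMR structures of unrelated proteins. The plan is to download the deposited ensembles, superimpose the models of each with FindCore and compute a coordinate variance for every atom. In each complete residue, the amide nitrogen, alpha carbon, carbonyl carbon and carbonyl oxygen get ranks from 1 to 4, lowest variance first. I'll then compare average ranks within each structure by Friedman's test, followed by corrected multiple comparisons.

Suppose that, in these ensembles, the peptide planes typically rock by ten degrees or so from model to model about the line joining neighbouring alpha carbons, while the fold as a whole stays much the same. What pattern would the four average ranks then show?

I'll start with each atom's distance from the rocking axis. The alpha carbons lie on it, the nitrogen is roughly 0.4 Å away, the carbonyl carbon 0.5 Å and the oxygen 1.7 Å. Ten degrees therefore moves them by about zero, 0.07, 0.09 and 0.3 Å, giving oxygen over ten times the rocking variance of any other.

Could the overlay create that difference? FindCore moves each model as a rigid body, so fitting errors are nearly shared by neighbouring atoms. With a stable fold, they can't plausibly single out oxygens pointing in many different directions.

Does the shared background cancel exactly, though? Alpha carbons often sit slightly further out from the local chain axis, so small segment movements can affect them more. That would rarely overturn oxygen's excess of roughly 0.09 Å², but it could compete with the few thousandths separating the other three.

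I therefore expect oxygen to have clearly the highest average rank, approaching 4, with significant Friedman tests and oxygen comparisons in most or all structures. Rocking alone puts alpha carbon near 1, nitrogen near 2 and carbonyl carbon near 3. In real ensembles, those three will probably bunch closer together and may swap places.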